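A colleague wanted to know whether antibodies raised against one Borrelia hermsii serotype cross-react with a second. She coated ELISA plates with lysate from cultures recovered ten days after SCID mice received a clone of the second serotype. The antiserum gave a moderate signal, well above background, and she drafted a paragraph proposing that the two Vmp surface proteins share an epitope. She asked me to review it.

Repeat the ELISA with recombinant Vmp, or with an earlier harvest checked for mixed sequence at the vmp expression locus. These bacteria switch serotype spontaneously, even without antibodies, so expect most day-10 SCID cultures to contain detectable variants beside the founder. Your antiserum could be binding those variants, which would mimic a shared epitope. Day 3 is a sensible first choice, but its support comes from immunocompetent mice, and the SCID evidence is thin. Type serial samples against the inoculum before settling on a day.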